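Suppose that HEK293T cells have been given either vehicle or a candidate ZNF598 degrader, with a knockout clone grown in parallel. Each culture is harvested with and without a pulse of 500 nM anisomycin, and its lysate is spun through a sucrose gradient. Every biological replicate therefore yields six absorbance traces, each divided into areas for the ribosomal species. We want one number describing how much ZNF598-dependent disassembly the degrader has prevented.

Divide each area by total ribosomal absorbance to remove loading differences. Subtracting the unstressed fraction from the anisomycin fraction then gives a response, Δ.

Write Δ = B + aR, where B occurs without ZNF598, R is the ZNF598-dependent contribution and a is the remaining relative activity. Vehicle gives B + R and the knockout gives B. If the degrader leaves B and baseline translation unchanged, then:

Percentage inhibition = 100(1 − a) = 100 × (Δvehicle − Δdegrader)/(Δvehicle − Δknockout).

The denominator is R, so only species with a substantial R are informative. Halfmers seem natural splitting products, yet anisomycin still induces them in knockouts. Left uncorrected, their B hides inhibition: if unchanged halfmers supplied half a score, complete inhibition would read 50%. After correction, a near-zero R amplifies noise. Report them separately.

R is negative for polysomes and positive for both 60S and 80S, although splitting alone would not predict the 80S rise. Calculate all three estimates and average those whose R clearly exceeds replicate noise.

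These signs rest on deletion in one cell line, so verify them in your controls. Also, a need not be proportional to protein abundance.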